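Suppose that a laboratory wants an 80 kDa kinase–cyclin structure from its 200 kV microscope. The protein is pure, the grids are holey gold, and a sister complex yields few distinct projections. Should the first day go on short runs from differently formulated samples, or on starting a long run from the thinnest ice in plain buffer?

The second option commits to repeating a measurement before its variety is known. Molecules in thin ice can adopt one pose, probably by attaching to the air–water interface, and repetition cannot supply poses that are absent.

The sister complex makes this a real risk, and accelerating voltage has no bearing on a pose fixed at freezing. A long run could yield crisp class averages but a smeared map.

Choose the short runs. Small kinase–cyclin complexes can be extremely biased, and this is better corrected before freezing than by tilting later. Prepare protein at 0.4 mg/mL with and without 200 µM of the 21-residue, lysine-rich additive peptide. Refine at least 500 movies in 3D, compare angular coverage, and extend only a run with broad views and unstreaked density. Maps near 2.3 Å are possible at 300 kV, on limited evidence, but should not be promised here.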